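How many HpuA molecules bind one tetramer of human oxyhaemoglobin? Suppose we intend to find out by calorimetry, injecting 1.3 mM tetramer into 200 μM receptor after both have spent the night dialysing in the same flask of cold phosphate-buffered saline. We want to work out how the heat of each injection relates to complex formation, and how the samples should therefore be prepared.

Dialyse both proteins with 1 mM β-mercaptoethanol. Each injection gives approximately q = VΔHΔ[complex] + q(dilution), where V is cell volume and ΔH is binding enthalpy. Subtracting a haemoglobin-into-dialysate blank leaves the first term, which requires two functional proteins. Overnight dialysis without reductant can abolish their interaction even at 4 °C, making that term zero, exactly as for a non-binder. Either protein's failure would suffice, and the culprit is unidentified, so protection must cover both. The additive's benefit is inferred from practice, without a documented paired test. Repeat any unprotected flat run using fresh, protected samples of each.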